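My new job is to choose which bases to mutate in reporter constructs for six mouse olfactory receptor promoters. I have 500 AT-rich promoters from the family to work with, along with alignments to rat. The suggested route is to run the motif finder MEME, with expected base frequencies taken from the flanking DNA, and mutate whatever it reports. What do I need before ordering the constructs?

These promoters carry real homeodomain sites that MEME misses with a flanking-DNA background, while a genome-wide promoter background brings out homeodomain-like motifs. The suggested route would leave those sites off my mutation list.

I'll search with both backgrounds, repeat with the dominant motif masked, and scan with published matrices for known motifs still absent. An extra AT-rich hit could be meaningless, so I'll rerun its search on a few shuffles that preserve dinucleotide frequencies. I'll order mutations in that motif only if it beats the shuffles and its sites are better conserved than other promoter bases.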